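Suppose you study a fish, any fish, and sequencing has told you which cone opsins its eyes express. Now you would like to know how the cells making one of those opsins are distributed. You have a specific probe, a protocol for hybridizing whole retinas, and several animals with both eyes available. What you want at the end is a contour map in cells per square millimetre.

Most people would hybridize every retina and count whatever lights up. The trouble is that the procedure seems to knock photoreceptors off the tissue. What remains can label perfectly, so you suspect nothing, yet your densities are low and uneven losses have redrawn your contours. Counting more fields only measures the damaged retina more precisely.

Give the two eyes different jobs. Hybridize one, and ask which kind of cone holds the signal, checking intact areas in all regions against brightfield. If the opsin consistently belongs to a type you can recognize by shape, you no longer need a probe to count it. Fix the other retina, leave it unhybridized, and count that type at roughly 200 systematic random sites. Divide by frame area and smooth. Where one member of each double cone is positive, count each pair once.

We have little evidence on how the shortfall varies among species, so compare your two eyes region by region. And if only some look-alike cones express your opsin? Then you must map the label, repeat it in several fish, and say that your densities are probably low.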